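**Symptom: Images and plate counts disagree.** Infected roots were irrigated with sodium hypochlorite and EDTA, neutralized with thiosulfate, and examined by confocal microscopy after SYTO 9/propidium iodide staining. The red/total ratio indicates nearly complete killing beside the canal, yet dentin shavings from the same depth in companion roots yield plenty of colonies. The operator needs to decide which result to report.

**Possible cause:** Hypochlorite-damaged dentin can itself stain red, more so after EDTA. The signal weakens with depth, imitating disinfection and inflating the ratio. Thiosulfate stops the chemical action but leaves the structural damage. Plate counts are unaffected by this staining.

**Check:** Run never-inoculated roots through the entire irrigation and staining sequence. View equivalent depths and root levels without changing acquisition settings. Look for red between tubules near the canal and red rings farther out. Saline-only roots cannot substitute, as their matrix is intact. Reports of the artifact are few, so confirm it locally.

**Remedy:** Rescore at high magnification, accepting only bacterial signal inside tubules. The never-inoculated roots should then show practically no killing. If they still do, label the fluorescence confounded and rely on the colony counts. No established factor will correct the ratio.

**Prevention:** Reserve hypochlorite for the treatment under test. Prepare roots with saline, a minimal exposure to sonically activated 17% EDTA, and ultrapure water, and include bacteria-free roots for every treatment.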